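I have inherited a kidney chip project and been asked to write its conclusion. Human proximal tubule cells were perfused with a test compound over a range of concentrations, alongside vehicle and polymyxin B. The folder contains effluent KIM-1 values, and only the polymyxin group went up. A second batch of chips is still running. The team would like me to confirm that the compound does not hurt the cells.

What have we actually measured? We know how much KIM-1 was shed, and I can't turn that into survival. Release can be flat even tenfold above a concentration that kills cells. The polymyxin group doesn't rescue me, since our compound could do a different kind of damage. Such misses are sparsely documented, so I shouldn't assume toxicity either.

The running batch lets me check. I'll stain every dose and both controls with calcein AM, ethidium homodimer-1 and Hoechst 33342, count at least three random regions per tubule, and calculate 100 × (nuclei − dead cells) / nuclei for each chip. A quick plate assay would change both duration and format, so that won't do.

I also don't know whether the compound arrived. I need LC–MS/MS for parent and metabolites in inlet medium, effluent and lysates, plus a cell-free chip for losses. Spare chips can go to RNA sequencing for sublethal changes.

For now, I'll write that injury is undetermined. I'll change that to no detectable injury only if the direct measures are negative and exposure holds up.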